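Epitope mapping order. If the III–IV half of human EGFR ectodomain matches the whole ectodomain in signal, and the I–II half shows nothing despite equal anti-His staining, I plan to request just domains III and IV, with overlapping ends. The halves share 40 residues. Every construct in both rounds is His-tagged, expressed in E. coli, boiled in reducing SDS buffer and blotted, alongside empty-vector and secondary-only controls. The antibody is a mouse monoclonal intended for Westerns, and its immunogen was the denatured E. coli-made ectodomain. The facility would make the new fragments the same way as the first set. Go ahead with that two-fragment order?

Expression in E. coli leaves EGFR without its glycans and generally without its native disulfide pairing, and boiling in reducing SDS removes most remaining structure. That treatment would defeat many antibodies against the folded receptor, particularly in cysteine-rich domain IV. This monoclonal, however, was raised against denatured bacterial protein and is intended for Westerns. A full-strength signal from the III–IV half under those conditions points to a linear epitope that should survive further subdivision.

The His tag permits detection but is also a possible antibody target, especially if the immunogen carried it. A blank I–II half with equal anti-His staining rules that out, and also excludes poor expression or transfer as the reason for its silence. Bacterial proteins accompany the constructs onto the membrane, but the empty-vector lane covers cross-reaction with them, and the secondary-only control covers binding by the detection reagent.

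Cutting a sequence can destroy an epitope at the boundary. The 40 residues shared by the halves comfortably exceed a typical linear epitope, and the undiminished III–IV signal shows that nothing important was lost at that cut. The new fragments also have overlapping ends, which addresses the same risk between III and IV. If both reacted, that would place the epitope in their shared sequence and still be informative.

Smaller fragments can express less well or pass through a membrane more readily. These domains, at roughly 15 to 22 kDa, remain within the ordinary blotting range, and their tags allow a missing protein to be distinguished from a missing epitope. Inclusion bodies are no obstacle because the samples are solubilized in SDS. Since the facility will use the same production method, the second round introduces no new chemistry that could alter recognition.

Extra constructs from domains I and II would only revisit an interpretable negative, and mammalian expression would add folding and glycosylation that this antibody does not need. Provided the first blot gives the stated pattern, go ahead with the two-fragment order.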